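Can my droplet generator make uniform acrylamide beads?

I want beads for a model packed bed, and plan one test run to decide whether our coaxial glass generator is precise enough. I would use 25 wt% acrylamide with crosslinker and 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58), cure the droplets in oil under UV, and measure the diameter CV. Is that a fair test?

A broad distribution could make you reject a perfectly good generator. With 25 wt% N-acryloyl glycine, that powder loading gives a CV exceeding 50%, whereas 0.001 wt% gives about 5% and over 90% conversion in roughly 20 minutes of UV. Acrylamide may behave differently, so run both loadings at identical flows, starting at 60 µL/h aqueous and 3000 µL/h oil. Compare diameters and check the cure, lengthening the exposure first if the low-powder beads fall short. Judge the generator only after you have tried 0.001 wt%.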